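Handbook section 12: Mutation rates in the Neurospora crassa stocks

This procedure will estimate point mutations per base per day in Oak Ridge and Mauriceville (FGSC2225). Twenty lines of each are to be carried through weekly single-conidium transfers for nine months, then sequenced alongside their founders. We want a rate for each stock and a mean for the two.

Conidial transfers keep these lines asexual. Mauriceville's weak repeat-induced point mutation (RIP) can roughly halve a rate averaged over the parents of a cross, but RIP is confined to the sexual cycle, so no proficiency check is needed here.

1. Call variants against each line's founder, to exclude existing differences.
2. Divide each count by callable bases and elapsed days, to make the lines comparable.
3. Average within each stock, using variation among lines to estimate uncertainty.
4. Report both rates and their mean, since both are valid vegetative measurements.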